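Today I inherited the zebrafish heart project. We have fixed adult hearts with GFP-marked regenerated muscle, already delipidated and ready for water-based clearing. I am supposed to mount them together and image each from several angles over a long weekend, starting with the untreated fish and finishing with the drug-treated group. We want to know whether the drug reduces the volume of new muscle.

The treated hearts will wait longest, and GFP fades at room temperature even between exposures. That could mimic a drug effect however gently I illuminate. I will interleave the groups and, to preserve the signal itself, put 1% EDTP by weight (Quadrol, not EDTA) in the matching solution, the agarose and the chamber, so it cannot wash out. That should brighten GFP and partly curb both bleaching and fading. Evidence for runs this long is limited, so I will first compare start and end brightness in equilibrated spare hearts with and without it.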